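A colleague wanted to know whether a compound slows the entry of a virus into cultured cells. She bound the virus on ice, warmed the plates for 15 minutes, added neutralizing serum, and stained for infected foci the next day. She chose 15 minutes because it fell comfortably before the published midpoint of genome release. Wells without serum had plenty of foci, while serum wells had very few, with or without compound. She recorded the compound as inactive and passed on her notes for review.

The conclusion does not follow, because nearly empty controls leave no room to see inhibition. Uptake does precede uncoating, but the measured time to escape antibody also depends on the reagent and can far exceed the time to release the genome. For human astrovirus 1, expect half-maximal release at roughly 45 minutes, yet half-escape at about an hour with a monoclonal and two hours with polyclonal serum. Simply waiting longer is no general cure, since human metapneumovirus can be more than half escaped in ten minutes.

She should fix the serum dilution, exposure time and temperature, then run her own virus and cells with vehicle alone, stopping at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes. Time zero should give almost no foci. At each time, she should divide foci with serum by foci without it and interpolate where the ratio reaches 0.5, adding earlier or later samples if needed. She can then retest the compound at that interval, normalizing each treatment to its own serum-free wells. Slower entry will lower the ratio.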